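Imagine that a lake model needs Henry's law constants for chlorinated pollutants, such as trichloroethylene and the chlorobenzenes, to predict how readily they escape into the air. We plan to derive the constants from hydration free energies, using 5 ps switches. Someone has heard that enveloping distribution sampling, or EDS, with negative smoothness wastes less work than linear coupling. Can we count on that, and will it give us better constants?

Yes, you can count on lower dissipation, averaged over both directions, in nearly every case. These are fast hydration switches of small molecules, where the advantage is established. Linear coupling can add roughly 2 kJ/mol of error, which at room temperature changes a Henry's constant about twofold.

The constants will still be approximate. At 5 ps, either method approaches 4 kJ/mol accuracy for most solutes, or about a factor of five. At 10 ps, both reach the equilibrium answer.

Call the decoupled state A and the dissolved state B. Measure the mean μ and standard deviation σ of U_B−U_A in both, retain your soft-core interactions, and switch each way on

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B), and let the offset follow E = (1−λ)μ_A + λμ_B. Adding E(1) to the estimated free energy gives ΔG_hyd, and the air-to-water concentration ratio is exp(ΔG_hyd/RT). For our lake model, we will compute those ratios with EDS.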